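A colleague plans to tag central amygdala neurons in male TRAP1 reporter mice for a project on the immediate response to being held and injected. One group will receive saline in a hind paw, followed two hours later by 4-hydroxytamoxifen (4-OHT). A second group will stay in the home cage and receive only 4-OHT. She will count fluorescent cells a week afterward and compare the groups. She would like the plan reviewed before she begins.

The two-hour delay is the item a reviewer might query. In this line, it lets a saline paw injection raise central amygdala labeling. That is a problem when the goal is to capture formalin-activated neurons, because cells responding to any injection may be permanently tagged with them. Such experiments call for five hours, when saline labeling is near baseline and formalin labeling remains high.

Her project, however, concerns the immediate response to the injection itself. The labeling that saline adds is her signal, and waiting five hours would remove most of it. Early dosing is correct. It does not matter whether the hold, the needle or the fluid contributes most, since her question covers the whole procedure. The group given only 4-OHT supplies the right baseline.

She should carry out the work as follows.

1. Assign littermates randomly to the two groups, and keep their housing and prior handling the same.
2. Inject saline into the hind paw without anesthesia, using a consistent volume and hold. Begin at 9:00 and record each time. Leave the comparison mice undisturbed.
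3. Make fresh 4-OHT at 5 mg/mL in saline with 5% DMSO and 5% Tween-80.
4. Give 50 mg/kg intraperitoneally two hours after each paw injection, beginning at 11:00. Intersperse the comparison mice so that both groups are dosed at the same time of day.
5. Perfuse all animals after a week, and count matched central amygdala sections without knowing their group.
6. Calculate a single density for each mouse, and take the excess over the 4-OHT-only group as the response to the paw injection procedure.

The plan fits its question, and she should go ahead with the two-hour delay as written.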